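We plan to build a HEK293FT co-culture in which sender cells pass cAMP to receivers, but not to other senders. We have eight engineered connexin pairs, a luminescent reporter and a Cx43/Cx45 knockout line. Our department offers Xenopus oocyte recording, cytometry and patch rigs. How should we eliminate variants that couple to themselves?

Your options differ in whether they test the protein in the cell where it must work. A substitute host can reveal an interaction that is undetectable in the real one. If oocytes made your first cut, you could throw away a perfectly serviceable sender connexin.

An engineered connexin can self-couple in oocytes without doing so detectably in mammalian cells. The evidence is limited to one variant and the cause is unknown, but it is reason enough to let HEK cells decide.

Plate separately transfected green-tagged and far-red-tagged populations together, and count dual-labelled single cells as a percentage of transfected cells. Run about six replicates of each self and partner pairing beside known incompatible pairs, and check membrane localization. Then patch about ten knockout cell pairs per condition. Keep designs whose partners conduct while both self pairings match untransfected cells, whatever oocytes show.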